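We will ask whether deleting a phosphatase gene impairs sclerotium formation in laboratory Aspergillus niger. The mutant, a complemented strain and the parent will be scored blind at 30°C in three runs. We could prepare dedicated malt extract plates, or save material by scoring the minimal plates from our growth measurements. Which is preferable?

As written, both options seek a loss in cultures given no prompt to perform. If the control does nothing, impairment is invisible. Splicing inhibitors, for example, suppress stress granules in human cells, but unstressed controls have almost none to lose.

This parent likewise makes essentially no sclerotia on ordinary agar, so you could wrongly dismiss the phosphatase.

Choose the dedicated plates, and include 1% (v/v) Triton X-100. This detergent induces abundant sclerotia on malt extract agar by an unknown mechanism, but fails on minimal and complete media. Spread 25–100 conidia per plate and count after six days at 30°C. Interpret a mutant's failure only if it grows adequately and the parent responds on the same batch.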